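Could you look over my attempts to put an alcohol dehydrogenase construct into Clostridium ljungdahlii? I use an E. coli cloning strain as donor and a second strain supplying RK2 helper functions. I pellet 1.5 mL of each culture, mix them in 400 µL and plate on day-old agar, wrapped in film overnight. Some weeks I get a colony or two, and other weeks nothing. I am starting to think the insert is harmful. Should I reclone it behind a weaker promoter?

Calling the insert harmful now would blame it for a failure that your mating conditions could produce with any plasmid. Wrapped, fresh agar leaves the bacteria wet, whereas dry agar probably draws off the liquid and holds the partners together. You also need about twenty-five times more recipients, since even a good mating converts only a couple per million. Fix the water and the scale first, running the empty vector alongside.

Start with rich 1.5% agar without antibiotics. Keep the plates upside down and unsealed at 37 °C for one to two days, or age them for a fortnight. A few minutes in the hood is unlikely to substitute. Let them become anaerobic before use.

For each mating, collect 40 mL of Clostridium at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. These amounts are workable, though not optimised. Finish washing the E. coli with anaerobic medium and take them up together in about 100 µL. Loosen the clostridial pellet in whatever liquid remains on it, then combine, staying as close to 100 µL as you can.

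Spread this slurry and leave it anaerobically at 37 °C for 12–20 hours. Leave off the film, because the slurry needs to dry completely.

Next, scrape into 2–3 mL of medium and embed in selective medium containing 1.5% low-melting agarose at about 37 °C, as new transconjugants can struggle on surfaces. Look for colonies after three to seven days. Recover their plasmid into E. coli and digest it to confirm that it arrived intact.

The drying advice has a small evidence base. To gauge it yourself, put equal cell numbers from one mixture on fresh and dried agar in 100 µL and 1 mL, in triplicate, and compare transconjugants per recipient.

If both plasmids still perform poorly, examine the replicon, favouring pCB102 over pIM13, before worrying about donor methylation. If only your construct fails, recloning becomes reasonable.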